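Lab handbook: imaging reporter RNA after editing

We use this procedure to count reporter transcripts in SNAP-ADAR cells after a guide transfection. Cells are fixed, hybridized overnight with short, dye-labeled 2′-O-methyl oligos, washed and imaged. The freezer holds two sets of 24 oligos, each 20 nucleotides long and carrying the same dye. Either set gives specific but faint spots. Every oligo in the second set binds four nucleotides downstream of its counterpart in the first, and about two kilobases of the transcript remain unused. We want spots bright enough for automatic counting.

Follow the standard practice of tiling probes without overlap. That rule can be too cautious for live-cell editing, where short SNAP-ADAR guides seem to move on and leave their edits behind, and overlapping guides are best tried in one mix first. In this procedure, brightness comes from the oligos still bound after washing. Two probes sharing sixteen bases compete for one position, so pooling the freezer sets would add little dye to each transcript.

1. Keep the better of the two sets. Its specificity is already known, and it provides a reference for brightness.
2. Design 24 more probes in the unused region, leaving at least two nucleotides between neighbors. Separate sites allow all the probes to bind simultaneously.
3. Avoid the edited position and the guide's binding site. This keeps detection equivalent in treated and untreated cells.
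4. Match the existing probes in chemistry and approximate GC content, and screen for matches to other transcripts. The whole pool must be specific under one wash condition.
5. Hybridize the retained set, the new set and their combination on separate coverslips, holding the concentration of each probe constant. Any gain can then be attributed to the additional sites.
6. Include cells lacking the reporter and a coverslip without probes. These reveal nonspecific binding and autofluorescence, respectively.
7. Image all samples with identical settings, and subtract local background from each spot's integrated intensity. Doubling the occupied sites should roughly double the signal, although some sites will be less accessible than others.
8. Adopt the combined pool once spot counts remain steady across a range of detection thresholds. A stable count indicates that transcripts are well separated from noise.

Do not substitute consecutive hybridizations with the two old sets. A probe that is displaced takes its dye with it.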